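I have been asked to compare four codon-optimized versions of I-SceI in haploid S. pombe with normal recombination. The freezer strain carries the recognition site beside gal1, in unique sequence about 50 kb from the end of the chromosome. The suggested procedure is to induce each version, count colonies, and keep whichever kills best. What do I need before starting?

First I need a break that kills, and this strain does not give me one. Nearly all cells survive efficient cutting at that position. The end is dispensable, and survivors turn up missing about 20 kb on the inward side, with a DUF999 repeat joined to another copy. That recombination is the likely reason they live. Unique sequence at the cut is no protection, and neither is leaving out donor DNA. All four versions could cut well and all four would score as failures.

So the main job is moving the site to the lys1 5′ UTR, where cutting greatly reduces survival. I will express each version from the same anhydrotetracycline-inducible promoter, plate with and without 9 μM inducer, and calculate induced colonies over uninduced colonies. No-enzyme and no-site strains go alongside. Around a quarter of cells can form colonies even with a good enzyme, so I will not hold out for zero.

Before ranking, I will calibrate survival against early cutting measured by qPCR across the site. I am ordering the lys1 targeting primers today.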